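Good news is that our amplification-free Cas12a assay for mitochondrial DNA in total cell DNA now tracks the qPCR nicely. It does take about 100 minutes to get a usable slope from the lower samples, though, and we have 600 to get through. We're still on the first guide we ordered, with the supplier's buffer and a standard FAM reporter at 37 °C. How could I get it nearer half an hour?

Screen more guides and pool the best. You need roughly three to four times the rate, and a first guide is rarely the fastest available. Nuclear DNA can also slow some guides severalfold, because Cas12a pauses at sites with a PAM and matching seed (the first eight spacer bases).

1. Order six to eight crRNAs at nonoverlapping TTTV sites, avoiding common variants, the common deletion region and close matches to nuclear mitochondrial insertions. Favour seeds with five or more purines, low GC and few uracils, which tend to be slowed least. That's only a rough rule for AsCas12a, so rank them on your cell DNA at working concentration. Pool the best three or four, starting at 50 nM Cas12a and 60 nM total guide.
2. While those ship, compare your reporter with a 10 to 15 nt T-rich or C-rich one, at 500 nM and 1 µM. Cleavage is usually limited by reporter concentration, though background rises too.
3. Test a buffer with little or no NaCl, 10 to 20 mM magnesium, BSA and 1 mM DTT, since lower salt often speeds reporter cleavage. Try 42 °C alongside.
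4. Try doubling the DNA input, provided the slope still scales with it, since nuclear DNA doubles too.

Judge each change by how well your lowest sample separates from the blank at 30 minutes. Then recheck about 20 samples against qPCR, making sure high samples remain linear, and put standards on every plate.

If you have a 384-well reader and can dispense quickly, 600 samples in duplicate is only four plates. That's about seven hours of reading with the current assay, which may well beat reoptimising.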